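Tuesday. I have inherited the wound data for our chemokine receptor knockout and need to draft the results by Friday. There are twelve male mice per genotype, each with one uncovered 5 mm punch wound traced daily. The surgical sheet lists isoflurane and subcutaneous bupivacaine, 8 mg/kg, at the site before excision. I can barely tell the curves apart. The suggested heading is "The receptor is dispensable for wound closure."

I can't use that heading, because of the bupivacaine. It can hold wild types back for days, until they look like poorly healing mutants. Equal dosing doesn't protect me, and neither does a normal closure day. Support for this is narrow and labs disagree, so I need to test it in our colony.

I'll propose randomising both genotypes concurrently to drug or saline, with the same vet-approved alternative analgesia throughout, although that may influence healing too.

For each mouse I'll divide areas by the starting area, average consecutive daily values and sum those averages across days 0–5. My key estimate is the mutant-minus-wild-type gap with saline, less that gap with drug, with a confidence interval. Pilot variance will set the numbers. Slower wild types and a smaller gap under bupivacaine would point to masking. Any deficit then needs rescue, and a general claim needs expression checks and another strain.

Friday's draft will say that we detected no difference under local bupivacaine, which may conceal one, and that the receptor's role is still open.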